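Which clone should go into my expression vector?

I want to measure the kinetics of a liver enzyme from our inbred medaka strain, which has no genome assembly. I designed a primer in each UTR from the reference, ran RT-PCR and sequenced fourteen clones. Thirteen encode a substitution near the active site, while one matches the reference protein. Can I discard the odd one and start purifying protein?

**Best answer:** Keep it, and amplify again with a different forward primer before you choose. Even inbred fish can make two coding sequences if duplicated first exons splice onto the same downstream exons. When their 5′ UTRs differ, one transcript may amplify much better, so your thirteen clones could represent the minor form. Repeating the original PCR would repeat that preference.

Use two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream, in separate tubes with your existing reverse primer. Clone every product size and sequence about twelve clones per tube. Count each tube separately, grouping clones by UTR and coding sequence together. Does the odd clone have a distinctive UTR, or reappear with the new primer?

If both primers support the substitution and nothing else recurs apart from splice variants, go ahead. Otherwise, sequence your strain's genomic locus, including many kilobases upstream, and assign each form to a copy or allele before making constructs. To learn which predominates in liver, use 5′ RACE from a shared exon.

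How often this happens is unknown, so start future strains with both primers.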